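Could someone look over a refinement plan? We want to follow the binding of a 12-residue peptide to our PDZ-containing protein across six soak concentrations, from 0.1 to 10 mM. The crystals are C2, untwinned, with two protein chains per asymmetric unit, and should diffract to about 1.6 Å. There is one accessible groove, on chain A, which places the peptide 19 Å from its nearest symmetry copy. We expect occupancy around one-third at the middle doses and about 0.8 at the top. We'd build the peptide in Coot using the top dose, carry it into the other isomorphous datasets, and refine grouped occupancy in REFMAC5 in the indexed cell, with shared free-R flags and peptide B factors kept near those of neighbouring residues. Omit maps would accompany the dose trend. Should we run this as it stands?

My first question is whether a partly occupied peptide could be competing with its own symmetry copy. If the groove lay against a crystallographic twofold, neighbouring copies might exclude each other, capping occupancy at one-half and complicating refinement in C2. But your peptide arrives at a site 19 Å from the nearest copy, so each groove should fill independently, and 0.8 is physically reasonable. Chain B has no accessible groove, which is simply a difference between the chains. With untwinned, isomorphous crystals, I see no reason to leave the indexed cell.

Next is whether one-third occupancy can be measured. Occupancy and B factor trade against each other, but 1.6 Å data, one grouped occupancy and B factors tied to the surroundings are a sensible way to contain that. A peptide held in a PDZ groove should move roughly as its neighbours do. Any flexible N-terminal residues will be absent from the top-dose density and so won't be built. Empty grooves will contain water, which, along with the solvent model, may shift the absolute values somewhat, particularly at the lowest doses. That is unlikely to manufacture a rise from one-third to 0.8.

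Could carrying the model across create peptide where there is none? Building at the top dose gives you the best-defined pose, the omit maps test whether each dataset supports it, and shared free-R flags keep the test reflections from leaking between refinements. The expected numbers also hang together. Taking 1 mM as a middle dose, one-third occupancy implies half-saturation near 2 mM, which predicts about 0.83 at 10 mM. That describes binding within the crystal, which is what you are following.

None of these concerns calls for a change, and I am confident the plan suits the question. Run it as it stands.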